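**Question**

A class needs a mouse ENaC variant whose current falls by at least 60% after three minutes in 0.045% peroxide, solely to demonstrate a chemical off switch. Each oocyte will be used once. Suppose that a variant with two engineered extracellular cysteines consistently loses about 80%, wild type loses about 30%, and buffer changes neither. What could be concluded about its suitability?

**Model answer**

A reagent with several possible actions is being judged by one readout, which invites crediting everything to a favoured mechanism. Thus JNJ303 prolongs zebrafish cardiac action potentials, but probably through something other than the potassium channel it blocks in mammals.

Likewise, peroxide can inhibit ENaC through an unpaired engineered cysteine, without recovery in DTT, so comparison with wild type can overstate a crosslink's contribution. That may well happen here. It becomes an error, however, only when the loss is attributed to linking. The class needs a total decrease, by any route, and never needs the current back.

The variant would therefore be suitable. Use peroxide as planned, and report about 80% peroxide-induced inhibition.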